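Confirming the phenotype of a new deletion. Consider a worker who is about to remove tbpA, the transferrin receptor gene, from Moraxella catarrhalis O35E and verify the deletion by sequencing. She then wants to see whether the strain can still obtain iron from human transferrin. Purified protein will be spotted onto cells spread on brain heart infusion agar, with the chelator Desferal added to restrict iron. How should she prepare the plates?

Most people would first add only enough Desferal to prevent a lawn. On this agar, however, 20 µg/ml clears the background while O35E lacking TbpA still grows on transferrin like wild type. A correct deletion would appear to have no effect.

The concentration should instead be set by failure of the receptor mutant. Prepare plates from 10 to 50 µg/ml in steps of 10. Spread parent and mutant separately, using 100 µl of log-phase culture at OD600 0.05 without prior iron starvation. Apply buffer and 5 µl of iron-loaded, size-exclusion-purified transferrin at 50 mg/ml, then incubate overnight at 37°C with 5% CO2.

Increase the chelator if the mutant or background grows, and decrease it if the parent fails. In O35E, 30–50 µg/ml abolishes visible mutant growth and leaves the parent growing fully. A different protein lot could shift that window. If no concentration separates the strains, try less protein or another preparation before making any claim. Adopt a concentration at which the parent's protein spot is the only place with growth.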